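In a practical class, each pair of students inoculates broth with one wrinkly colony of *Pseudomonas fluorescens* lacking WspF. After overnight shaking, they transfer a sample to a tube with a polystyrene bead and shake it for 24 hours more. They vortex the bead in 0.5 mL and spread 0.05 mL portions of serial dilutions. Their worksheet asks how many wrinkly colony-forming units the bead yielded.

Shaken growth can favor variants that abandon expensive matrix production, and these also reach the bead. A plate therefore holds W wrinkly plus S smooth colonies. At dilution factor D, each represents D × 0.5/0.05 units, so the answer is 10DW. Using every colony inflates this by (W + S)/W = 1/(1 − f), where f = S/(W + S). If f is about a third, the error is 1.5-fold. That size is only a tentative guide, so measure f by plating both the dispersed inoculum and the bead harvest.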